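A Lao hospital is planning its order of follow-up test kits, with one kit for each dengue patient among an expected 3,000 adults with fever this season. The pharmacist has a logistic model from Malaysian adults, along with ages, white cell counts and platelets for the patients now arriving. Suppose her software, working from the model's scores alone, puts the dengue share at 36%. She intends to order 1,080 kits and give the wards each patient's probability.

**1. Does 36% justify the order?**

No. Expectation-maximisation, a standard way to infer prevalence from scores, typically runs about a fifth too high when dengue models move within Southeast Asia. That would turn a true need of 900 kits into 1,080. Errors vary too widely for her simply to divide by 1.2. Summing unadjusted probabilities is less biased, but can also miss badly at one hospital.

**2. Where should the number come from?**

It should come from confirmed diagnoses. She should begin by testing consecutive febrile adults regardless of score. For prevalence π, a 95% margin d needs 3.84π(1 − π)/d² patients. About 400 give ±5 percentage points, equivalent to ±150 kits. Early patients may not represent the season, so she should order 3,000π plus a reserve and update π as testing continues.

**3. What should the wards receive?**

She should multiply each patient's predicted odds by [π/(1 − π)]/[t/(1 − t)], where t is training prevalence, and convert back using odds/(1 + odds). In at least 100 consecutive diagnosed patients, she should compare calibration and cross-validated deviance (−2 × log-likelihood), estimating π without those held out. The wards get the adjusted probabilities if deviance drops.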